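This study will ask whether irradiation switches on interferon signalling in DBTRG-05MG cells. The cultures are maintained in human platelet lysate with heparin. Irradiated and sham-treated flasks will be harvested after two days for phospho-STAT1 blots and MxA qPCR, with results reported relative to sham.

Sham flasks in the maintenance medium cannot represent rest. Lysate with heparin raises STAT1, STAT2 and IRF3 phosphorylation in this line, even at 2.5% lysate, probably through a type I interferon response. Normalising to sham would hide that elevation.

Both arms will therefore use 10% fetal bovine serum (FBS) without either additive, which gives a lower baseline. Before using lysate-grown stock, we will compare its unstimulated phospho-STAT1 and MxA in FBS with those of cultures never grown in lysate. If they remain higher, we will irradiate never-exposed stock instead.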